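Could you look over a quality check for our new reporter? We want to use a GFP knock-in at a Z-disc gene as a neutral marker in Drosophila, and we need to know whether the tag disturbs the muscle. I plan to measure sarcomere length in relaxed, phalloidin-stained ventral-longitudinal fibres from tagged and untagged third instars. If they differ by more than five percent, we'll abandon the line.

Matching by instar is customary, but it could condemn a harmless tag. Larger larvae tend to have longer sarcomeres, very probably within one instar too. Experience varies between labs, so dissect about 20 untagged third instars of different sizes identically and regress sarcomere length on fibre length in one muscle. Multiply the slope by the difference between the lines' mean fibre lengths. If the answer is clearly tiny beside your five percent, proceed as planned. Otherwise, compare fibres of similar length before judging the reporter.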